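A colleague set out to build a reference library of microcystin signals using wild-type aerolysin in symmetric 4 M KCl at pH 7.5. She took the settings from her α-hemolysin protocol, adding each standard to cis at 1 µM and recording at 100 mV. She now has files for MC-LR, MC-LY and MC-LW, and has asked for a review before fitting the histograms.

The loading is too high for aerolysin, which traps these peptides efficiently and releases them slowly. Excess analyte changes the events themselves, creating two-level blockades that often stay stuck, so her histograms could misrepresent the congeners. She should repeat with about 50 nM MC-LR and at most 25 nM MC-LY or MC-LW. Running the whole library at 160 mV will help the hydrophobic congeners clear. These are working values rather than established thresholds, so she should verify that blockades have one level and return to baseline. Stepped events call for further dilution, while clean, infrequent ones call for longer recording.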